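Read hastily, unchanged colony counts say that a matrix-digesting enzyme did nothing to help an antibiotic kill a staphylococcal biofilm. But the enzyme can break up bacterial clusters, and a cluster that would have made one colony now makes several. This probably lifts the count and can conceal extra killing.

Light scattering can similarly mislead people who size gene delivery vectors. Purified particles cluster in ordinary buffer, probably through their surface sugars, and the instrument reports objects several times too large. In both cases, whatever travels together is measured as an individual.

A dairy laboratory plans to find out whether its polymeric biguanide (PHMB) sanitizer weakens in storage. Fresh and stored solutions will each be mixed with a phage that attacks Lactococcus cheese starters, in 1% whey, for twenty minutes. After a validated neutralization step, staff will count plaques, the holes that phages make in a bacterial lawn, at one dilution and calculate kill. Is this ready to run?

As with the biofilm, a treatment is being judged by a count that depends on grouping as well as survival. Plaques correspond to colonies, but here the error runs the other way, because PHMB is known to be able to gather intact phages into clumps. Groups of ten would mimic 90% kill, and a solution that merely clumped phage could be passed as potent. The neutralizer control would miss this, since its phages never meet active sanitizer.

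The plan therefore needs extending. Serum can separate the vector particles, but no dispersal treatment has been validated for these phages, so the laboratory must look for symptoms. It should sample before addition and at 2, 10, 20 and 30 minutes, and plate successive tenfold dilutions past the first expected blank. Counts should drop tenfold per step, and titers should never climb by more than a water control's scatter. Repeated erratic rises and falls mean that inactivation cannot be quantified. Even orderly results should be called a reduction in plaque-forming units until electron microscopy shows broken particles.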